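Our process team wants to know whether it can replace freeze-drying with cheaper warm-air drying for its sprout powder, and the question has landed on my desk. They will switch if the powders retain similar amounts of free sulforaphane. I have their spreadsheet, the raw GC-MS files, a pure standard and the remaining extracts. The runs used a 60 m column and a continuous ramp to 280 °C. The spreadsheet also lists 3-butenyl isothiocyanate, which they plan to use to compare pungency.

These numbers arise after each extract has spent minutes in a heated column, so they describe what reached the detector. Heat turns sulforaphane into 3-butenyl isothiocyanate (3-BITC). The instrument could therefore have lowered the retention figures and supplied some of the supposed pungency, and I can't judge the dryers until I know.

I'll start by running pure standard their way in full scan, displaying m/z 113 throughout. A sharp peak at 3-BITC's early retention time would implicate the inlet, which needs more split or less heat. What I most need to look for is a broad hump with the same spectrum just before sulforaphane. That means decomposition in the column, and it requires cooler elution.

For the reruns, I'll fit our 30 m × 0.25 mm × 0.25 µm 5%-phenyl column and set helium to 1.5 mL/min. After 1 minute at 60 °C, I'll go up at 10 °C/min to 150 °C and wait 14 minutes, extending that until all the sulforaphane is out. Cleanup follows at 20 °C/min to 280 °C, held for 10 minutes.

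It is tempting to cool everything else, but that wouldn't protect the compound in the column. I'll use a 225 °C inlet split 20:1, which loses less than 1%, and leave the transfer line at 250–290 °C.

When the standard shows no hump, I'll divide its 3-BITC area by the sum of the 3-BITC and sulforaphane areas and multiply by 100. I want under 1%. Doing this earlier with only the sharp peak would understate the damage.

Then I'll calibrate across the extracts' range against 2,6-dimethylphenyl isothiocyanate as internal standard and remeasure both powders, using LC-MS/MS below roughly 25 µg/mL. My comparison won't cover glucoraphanin or protein-bound sulforaphane.

I can't simply correct the spreadsheet, since column loss is known only qualitatively and these conditions aren't fully validated. Any quicker program must first match the hold on both the hump and the internal standard ratio.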